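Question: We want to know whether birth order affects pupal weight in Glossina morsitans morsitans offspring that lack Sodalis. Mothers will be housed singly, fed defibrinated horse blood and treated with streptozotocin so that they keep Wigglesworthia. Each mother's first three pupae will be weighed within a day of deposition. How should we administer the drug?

Best answer: Your design needs repeated reproduction from an animal under treatment. Keeping its nutritional partner alive is necessary for that, but a medicine can also impair the host directly, sometimes only after an encouraging start. You could collect a fine set of firstborn pupae and have no siblings to compare them with.

Expect exactly that at 2.5–20 µg/ml of blood. Wigglesworthia density holds, but the ovaries atrophy and deposition stops after one cycle, probably because streptozotocin poisons fly tissue.

Use 0.5 µg/ml, which allows continued breeding and still gives Sodalis-free offspring. Include it in every feed, about two days apart, beginning at emergence, and mate females when three or four days old. Track each cycle's births against untreated mothers. After weighing, rear the pupae individually and test the adults by qPCR and culture, so that you know which offspring at each birth rank are actually clear.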